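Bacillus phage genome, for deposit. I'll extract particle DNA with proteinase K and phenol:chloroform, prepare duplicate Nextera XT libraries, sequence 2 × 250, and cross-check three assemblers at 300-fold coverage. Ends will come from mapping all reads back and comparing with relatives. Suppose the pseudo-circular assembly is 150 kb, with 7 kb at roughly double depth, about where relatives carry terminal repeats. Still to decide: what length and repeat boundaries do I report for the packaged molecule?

I first need to know what the circle represents. An assembler collapses identical direct terminal repeats into one copy, joining the ends and doubling the depth there. A 150 kb circle with a 7 kb repeat therefore implies about 143 kb of unique sequence plus two repeats, or 157 kb.

Could uneven tagmentation fake the plateau? At 300-fold coverage I have roughly 45 Mb, or 90,000 read pairs, and the step is from about 300 to 600. Counting noise is roughly 6%, and composition bias might add local swings of tens of percent. Duplicate libraries would share that bias, but it is unlikely to give a sustained doubling across 7 kb, with two edges, just where relatives have their repeats.

What about the missing physical ends? An amplifiable Nextera fragment needs a transposition on each side, so the outermost 50 to 100 bases or so are poorly sampled, and coverage recovers over a few hundred bases. I lose no sequence, because the outer end of each repeat also occurs internally in the other copy. I do lose the pileup of read starts that marks an exact terminus in ligation libraries. Each step becomes a ramp, and the repeat will tend to look slightly short. A rough error of 100 to 300 bases per edge is a few percent of the repeat and under 0.5% of the genome. That leaves the architecture intact, although neither more depth nor relatives can establish the exact nucleotide.

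I would report a linear genome of about 157 kb with direct terminal repeats of about 7 kb. I would open the circle at the start of the double-depth block and append a second copy, placing the repeats at approximately 0 to 7 kb and 150 to 157 kb, annotated as inferred from coverage and homology. For exact coordinates, I would run outward Sanger run-off reads on particle DNA or sequence a ligation-based library.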